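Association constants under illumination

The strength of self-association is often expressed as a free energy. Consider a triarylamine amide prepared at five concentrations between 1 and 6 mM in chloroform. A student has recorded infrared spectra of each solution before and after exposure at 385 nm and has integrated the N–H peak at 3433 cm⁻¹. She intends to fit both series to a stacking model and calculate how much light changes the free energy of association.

The fit requires bonded fractions, and the illuminated spectra supply only upper bounds. Light generates radical cations, which appear to form mixed-valence aggregates with neutral molecules. A few percent of radicals can thus disturb several times their number of molecules and remove much free N–H absorbance without demonstrable stacking. A fit would misread that loss as stronger association, even after subtraction of the radical fraction. Proceed as follows.

1. Measure each solution immediately before exposure. Keep a dark portion of identical age and thermal history, since these solutions can assemble unaided.

2. Find α = 1 − A/(cℓε) for every spectrum. A is the integrated free N–H absorbance, c the total molecular concentration, ℓ the path length and ε the integrated molar absorptivity of fully dissociated neutral molecules.

3. Collect spectra throughout exposure. Assign 3290 and 1655 cm⁻¹ to ordinary stacks, and the broad 3200 and sharp 1566 cm⁻¹ bands to oxidised and mixed-valence species. Never include the 3200 cm⁻¹ band in bonded N–H.

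4. Normalise and compare the time courses of 1566 cm⁻¹, 820 nm and radical content, measured by EPR against TEMPO. Free N–H loss that keeps pace with them may reflect oxidation.

5. Tabulate dark values as estimates. List illuminated values and increases as maxima, beside their radical percentages.

6. Accept light-driven assembly only where both stack bands grow beyond the dark portion and a structural method, such as small-angle scattering, concurs. Work quickly, because radicals decay. Disappearing NMR signals do not qualify, as exchange with radicals also erases them.

The student may fit the dark series once she has confirmed equilibrium. She should not derive a light-induced free energy change from the other series, which is compatible with no added bonding.

This picture rests on a narrow range of compounds, and scattering can miss small aggregates, so some real bonding remains possible. Steps 3 and 4 let her check the bands and the effect for her own molecule.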